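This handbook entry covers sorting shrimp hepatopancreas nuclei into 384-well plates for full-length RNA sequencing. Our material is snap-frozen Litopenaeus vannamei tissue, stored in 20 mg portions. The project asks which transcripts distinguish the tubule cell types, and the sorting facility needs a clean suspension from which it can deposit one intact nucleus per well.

1. Thaw the portion in 1 mL of ice-cold, detergent-free buffer (75 mM NaCl, 5 mM Tris-HCl pH 7.5, 0.5 mM CaCl₂, 11 mM MgCl₂, 0.01% BSA). Thawing frees the nuclei, so the usual Tween-20 can destroy them before sorting.
2. Immediately mince for one minute, then pipette for 30 seconds each with a P1000 and a P200. This disperses them without a lysis incubation.
3. Pass through 40 µm, then 20 µm mesh, because debris clogs nozzles.
4. Confirm intact outlines in a stained aliquot, since these timings have not been optimized.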